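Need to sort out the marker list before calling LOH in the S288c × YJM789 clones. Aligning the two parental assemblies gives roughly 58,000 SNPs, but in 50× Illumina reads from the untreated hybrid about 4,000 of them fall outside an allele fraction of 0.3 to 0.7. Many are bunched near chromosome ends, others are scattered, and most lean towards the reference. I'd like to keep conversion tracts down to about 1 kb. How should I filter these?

I'd drop most of those 4,000, but fix the reference bias first so you keep the recoverable ones. At 50×, sampling alone puts only about 0.3% of true heterozygous sites outside that window, somewhat more where coverage dips, so most of your failures are systematic. The clusters are probably subtelomeric repeats and copy number differences, while the scattered ones are more likely nearby indels, dense SNPs or assembly errors.

Start by keeping only SNPs in one-to-one alignments between the assemblies. Mask Ty elements, LTRs, rDNA, telomeric repeats, duplicated subtelomeric genes and low complexity sequence, plus anything within about 10 bp of an indel. Then map the hybrid reads to each parent separately, counting with mapping quality of at least 30 and base quality of at least 20. Keep sites with roughly 25 to 80× depth and an allele fraction of 0.3 to 0.7 against both.

That comparison also diagnoses the failures. If the skew follows whichever parent you mapped to, it's mapping bias, which you can often rescue by assigning each read to the parent it matches better. If one allele is absent both ways, suspect an assembly error, and check parental reads if you have them. A continuous run of such sites at normal depth suggests existing LOH, which should be masked in every clone.

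Even 50,000 markers average one per 240 bp, or about four per kilobase. They're unevenly spaced, though, so calculate the fraction of 1 kb windows containing at least two and report that as your detectable territory. Only bother rescuing markers where they fill gaps.

In the clones, call LOH from two or more adjacent markers with at least 20 reads and 90% from the same parent, checking for normal depth to exclude deletions. List single marker events separately, and report minimum and maximum tract lengths. Finally, run an independent untreated clone through the pipeline to estimate false positives, and distrust identical tracts recurring in unrelated clones.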